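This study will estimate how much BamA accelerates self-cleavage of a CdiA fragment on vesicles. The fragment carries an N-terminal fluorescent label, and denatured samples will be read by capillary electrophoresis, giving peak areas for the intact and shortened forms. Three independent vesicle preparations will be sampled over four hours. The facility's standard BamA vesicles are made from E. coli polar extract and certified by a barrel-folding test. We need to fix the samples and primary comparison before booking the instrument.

The shortened peak arises when CdiA docks on BamA, enters the bilayer and cuts itself. Insertion appears not to use BamA's gating action, so the folding certificate does not predict it. Polar extract yields no detectable cleavage, and changing the detector does not make that lipid permissive.

The primary comparison will therefore use DMPC, with and without BamA. Cleavage is known only in saturated C10–C14 phosphatidylcholines and rises with chain length across that range. Longer or unsaturated PCs and short-chain PE or PG are unsuitable substitutes.

Reactions will contain 1 µM fragment and 2.5 µM BamA, at about 600 lipids per BamA, with matched lipid in the blanks. Temperature will be held at 25 °C, since DMPC's transition lies just below it. At each time we will calculate shortened area/(shortened area + intact area), then report both arms and their difference for each preparation. We anticipate a modest blank of around a tenth, several times below the receptor signal.

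A noncleaving mutant will check the peak assignment. Conclusions will not extend to membranes containing lipopolysaccharide.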